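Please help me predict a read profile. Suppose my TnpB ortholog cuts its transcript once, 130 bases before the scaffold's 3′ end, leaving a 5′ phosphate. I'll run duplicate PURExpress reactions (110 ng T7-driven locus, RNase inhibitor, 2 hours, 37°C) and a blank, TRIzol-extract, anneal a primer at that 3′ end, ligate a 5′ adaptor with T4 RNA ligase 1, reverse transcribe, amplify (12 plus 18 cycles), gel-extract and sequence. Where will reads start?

The key detail is that T4 RNA ligase 1 needs a 5′ monophosphate to attach your adaptor. The cleaved RNA has one, whereas uncut T7 transcripts begin with a triphosphate and will be largely invisible. Your primer also sits on the downstream fragment, which carries the new end.

Could the cell-free reaction or library preparation report an end different from the one TnpB makes? That would require substantial trimming or another efficient cut leaving a ligatable end. PURExpress is assembled from purified components and has little nuclease activity, while metal-driven hydrolysis and RNase A-type cuts leave 5′ hydroxyls that won't ligate. Ligation bias and 30 PCR cycles can alter peak heights, but they don't move the adaptor junction.

After adaptor trimming, expect one dominant peak of read starts at the cleavage site, 130 bases upstream of the scaffold's 3′ end, in both duplicates. There may be low scatter and a small signal at the transcription start, and the blank should give essentially no reads mapping to the locus.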